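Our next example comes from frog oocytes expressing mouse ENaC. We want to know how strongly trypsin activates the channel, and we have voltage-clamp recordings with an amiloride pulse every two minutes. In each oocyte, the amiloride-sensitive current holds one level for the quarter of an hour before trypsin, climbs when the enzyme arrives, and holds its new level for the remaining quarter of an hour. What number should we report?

Report the plateau current divided by the baseline current, using the amiloride-sensitive component of each. When would that mislead you? In native mouse tubules, the trypsin response peaks within minutes and then declines, and some segments gain current spontaneously. There you need a fixed early reading, corrected with time-matched mock cells. But look at our oocytes. They are steady on both sides of the rise, so there is no drift to remove and no fading peak to catch. Calculate the ordinary ratio for each oocyte, and summarize those ratios with their spread.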